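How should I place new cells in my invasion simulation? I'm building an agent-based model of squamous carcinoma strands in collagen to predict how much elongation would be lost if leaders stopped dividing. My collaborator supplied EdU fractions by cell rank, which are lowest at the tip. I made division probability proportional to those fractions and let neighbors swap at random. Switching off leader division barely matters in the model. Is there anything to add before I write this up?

Your inputs may have built in that answer. Swapping can depend on phase, with cells replicating behind and advancing in G2. Leaders can then divide most while incorporating EdU least, so your model would remove too few births. Reports conflict on how general this is, so have your collaborator check.

Ask for G2/S by rank, scoring G2 as cytoplasmic cyclin B1 without phospho-histone H3. A tipward increase suggests drift, which two-color FUCCI can conceal by lumping both phases together. Also request immediate fixation after EdU pulses of 15 to 120 minutes. Under drift, the older G2 cells, which lack EdU, should be furthest forward.

Next, align about a hundred live tracks backward from mitosis and average their signed velocity relative to the advancing tip. Give your agents explicit phases, keep the random swaps, and add the measured bias during G2 only. Fit cycle entry to the EdU profile and let division positions emerge.

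Once the model reproduces observed divisions per cell-hour at each rank, switch off leader division again.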